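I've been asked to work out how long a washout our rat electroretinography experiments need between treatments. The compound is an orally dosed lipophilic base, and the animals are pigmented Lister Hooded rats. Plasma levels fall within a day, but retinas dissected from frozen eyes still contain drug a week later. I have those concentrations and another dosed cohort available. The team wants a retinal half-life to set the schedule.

Pigment behind the retina can hold far more drug than the retina itself, and frozen dissection tends to bring some along. Measured/true is 1 + f(R − 1), for contaminating mass fraction f and pigmented tissue/retina concentration ratio R. At 1% carryover, a ratio climbing from 10 to 300 takes my error from about 10% to fourfold. I could end up fitting melanin's release rate.

I need cleaner retinas first. I'll draw aqueous and vitreous in situ straight after euthanasia, then give each globe 90 minutes in 2 mL of room-temperature 10% neutral buffered formalin. After removing the front and quartering the cup, I can lift off the firmed retina, remove dark flecks and reject heavily pigmented pieces. Histology will check the separation.

I expect modest drug loss, but few compounds support that expectation. I'll calculate 100 × fixed/fresh concentration in paired eyes, keeping their posterior layers together. That won't rule out redistribution or loss from retina alone. Then I'll fit log concentration against time and report the terminal half-life with that caveat.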